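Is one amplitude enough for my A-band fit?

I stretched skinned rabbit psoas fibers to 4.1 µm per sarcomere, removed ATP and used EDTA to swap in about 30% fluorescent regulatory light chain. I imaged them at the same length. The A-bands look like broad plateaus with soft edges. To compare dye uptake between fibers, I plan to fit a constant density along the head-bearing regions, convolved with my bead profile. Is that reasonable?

Yes. Exchange in rigor can favor exposed sites when part of the thick filament lies within the crowded overlap lattice. Reports of that bias are mixed, so check for it if you later label at shorter lengths. At 4.1 µm, however, 1.1 µm thin filaments stop 0.95 µm from the M-line, beyond the thick-filament tips at 0.8 µm. None of your heads were in overlap during exchange.

Fit your single amplitude plus background, leaving the bare zone empty. Inspect the residuals as usual and compare amplitudes acquired under matching imaging conditions.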